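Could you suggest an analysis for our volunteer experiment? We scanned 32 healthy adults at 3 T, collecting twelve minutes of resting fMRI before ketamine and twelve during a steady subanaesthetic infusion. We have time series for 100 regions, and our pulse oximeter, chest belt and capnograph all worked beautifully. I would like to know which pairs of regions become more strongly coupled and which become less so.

Your most consequential choice is whether to remove noise found by spatial independent component analysis (ICA). With ketamine, physiological or tissue regression can yield mostly stronger connections, while ICA denoising of the same scans yields mostly weaker ones. Spatially structured artefacts can survive excellent recordings, and if the drug adds more of them, they look like extra coupling. Here is my plan.

First, measure how much heart rate, breathing, CO2 and movement changed during infusion.

Next, run spatial ICA on every run and classify the components with FIX. Review maps, time courses and spectra from both conditions, and let those determine how many components count as noise.

Build your primary regression from the noise time courses, 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2. Fit them simultaneously, after applying the same 0.01 Hz high-pass filter to data and regressors. Your recordings help with the global noise that ICA misses.

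Then fit three alternatives, each keeping the motion terms: recordings alone, white matter and cerebrospinal fluid alone, and ICA alone.

Because ICA uses many degrees of freedom, add a control. Randomise the Fourier phases of each ICA and physiological regressor until its absolute correlation with the original is below 0.1, and append these surrogates to the tissue model. If increases persist, regressor count does not explain a reversal. If the ICA pattern appears, suspect nonspecific signal loss.

In every pipeline, test atanh(r_ketamine) − atanh(r_baseline) across volunteers, controlling the false discovery rate. Tabulate increases, decreases and overlap. Cross-check with network dual regression, which tends to be steadier.

Finally, call shared changes robust and the others pipeline-dependent. If drug-related noise is substantial or uncertain, lead with the combined ICA model and show the rest alongside. That preference rests on limited evidence, and ICA can discard neural signal, so describe BOLD connectivity changes under the stated clean-up.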